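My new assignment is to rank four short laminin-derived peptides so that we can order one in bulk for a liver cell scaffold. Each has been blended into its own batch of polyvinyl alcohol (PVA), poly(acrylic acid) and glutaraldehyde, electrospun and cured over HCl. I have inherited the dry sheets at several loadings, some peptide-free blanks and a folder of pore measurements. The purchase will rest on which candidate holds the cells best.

Every sheet, including the blanks, should go directly into 1 M NaOH for 12 hours at room temperature before it meets any other liquid. That caustic bath keeps blended peptide in the fibers, which curing alone fails to do. If I began with water or medium, the candidates would leach away and I would effectively be ranking four samples of bare PVA.

Next come medium washes until the pH holds at its normal value, mounting, 12 hours under UV and 6 hours in medium at 37 °C. I will seed equal numbers, wait a few hours, shake for 10 minutes at 50 rpm and count both bound and loose cells. Shaking matters because roughly four in five cells cling weakly even without peptide. Growth rates would barely separate the candidates either. The treated blanks will account for any effect of alkali itself.

I cannot assume that all four peptides tolerate base. Before rejecting a poor performer, I will check its stability and, if it is sensitive, try coupling it to already washed fibers.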